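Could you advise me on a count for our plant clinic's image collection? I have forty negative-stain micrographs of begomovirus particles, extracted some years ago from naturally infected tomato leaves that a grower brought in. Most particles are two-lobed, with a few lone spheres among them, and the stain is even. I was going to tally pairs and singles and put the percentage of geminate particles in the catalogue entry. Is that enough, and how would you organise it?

Images like yours come from capsids assembled during a natural infection, which yields almost entirely true geminates. Your tally is therefore a sound way to describe them.

Pair counts become misleading when coat protein is expressed separately alongside full-length replicating DNA. That arrangement also produces doubles, which are two distinct rounded shells lacking the straight, full-width geminate junction, and each pair then has to be classified. Your particles came from a grower's infected plants, so you can go ahead with the ordinary count.

Choose fields by a fixed rule, such as every second micrograph, so that you don't favour attractive ones. Leave out clumps and anything cut by the image edge. Count each two-lobed particle once as P and each lone sphere as S, aiming for a few hundred particles altogether. Report 100 × P/(P + S), along with the raw counts and the spread between fields.

In the catalogue, call the pairs geminate particles and give the host and stain. Note that the percentage describes this extract, since preparation can damage some particles.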